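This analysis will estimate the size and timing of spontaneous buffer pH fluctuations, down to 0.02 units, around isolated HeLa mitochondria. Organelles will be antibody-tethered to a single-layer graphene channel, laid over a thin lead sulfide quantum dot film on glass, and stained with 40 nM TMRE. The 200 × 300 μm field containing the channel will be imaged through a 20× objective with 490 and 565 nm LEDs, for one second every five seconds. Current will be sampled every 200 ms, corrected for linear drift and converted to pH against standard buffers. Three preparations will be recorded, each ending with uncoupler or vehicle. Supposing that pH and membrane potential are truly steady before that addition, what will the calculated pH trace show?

Let's follow the light through the device. Bare graphene absorbs only about 2 percent and would respond little, but here it sits on lead sulfide dots that absorb both LED wavelengths. One type of photogenerated carrier transfers to graphene while the other stays trapped and gates it. We have effectively built a sensitive photodetector.

How much would matter? Even at an ideal 59 mV per pH unit, 0.02 units is only about 1.2 mV of gate shift. Electrolyte screening will reduce the photogating, but direct illumination at imaging intensity will probably still exceed that threshold.

Would it cancel? Our buffer calibration converts any current change into pH, and linear drift correction cannot remove a periodic signal. Vehicle recordings will contain it too, and 200 ms sampling will resolve it.

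So we should expect false pH excursions every five seconds, developing during each one-second exposure and relaxing afterwards, possibly as a sawtooth if traps empty slowly. Their sign and size depend on the device. We should measure them without mitochondria, with the LEDs on and off, then omit the dots or record and calibrate in darkness. Simply discarding illuminated samples could leave the decay tails.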